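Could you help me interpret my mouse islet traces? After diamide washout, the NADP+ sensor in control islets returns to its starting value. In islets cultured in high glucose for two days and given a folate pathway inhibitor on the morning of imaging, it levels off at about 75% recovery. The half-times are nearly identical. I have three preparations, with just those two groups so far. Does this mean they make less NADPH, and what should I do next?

Not necessarily. Similar half-times with a lower plateau suggest that the recovering part of the signal returns at a normal pace but settles at a more oxidised level. That could reflect lower NADPH supply, continuing consumption, a subset of damaged cells or sensor drift. Stressed beta cells may also make extra NADP+ and rely on folate cycling to reduce it, so late inhibition can lower the plateau alone, though this is uncertain for high glucose. The sensor does not measure production directly, and your two groups cannot separate the effect of glucose from that of the inhibitor.

I would do the following next:

- Reanalyse the raw baselines, peaks and plateaus, since different starting values can distort percentage recovery. Check whether all cells recover partly or some fail altogether.
- Split each preparation four ways: normal and high glucose, each with vehicle or inhibitor. Image at the same glucose concentration, aim for 5 to 10 islets per group and treat the preparation as the replicate.
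- Keep the inhibitor exposure late and fixed, starting with the final hour. Prolonged methotrexate can erase the deficit, possibly by inhibiting NAD kinase, which makes NADP+.
- Extend the washout, and include a recording without diamide to measure drift and a viability stain at the end.
- Once the trace plateaus, raise glucose to about 15 to 20 mM if you image below that. Further recovery would favour a supply limitation over irreversible damage.

If the deficit appears only with both treatments, that suggests high glucose increases reliance on folate metabolism. Confirm it with a second inhibitor or knockdown, measure NADP+ and NADPH to check for a larger pool, and use deuterated serine tracing if you need to claim NADPH production by that pathway.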